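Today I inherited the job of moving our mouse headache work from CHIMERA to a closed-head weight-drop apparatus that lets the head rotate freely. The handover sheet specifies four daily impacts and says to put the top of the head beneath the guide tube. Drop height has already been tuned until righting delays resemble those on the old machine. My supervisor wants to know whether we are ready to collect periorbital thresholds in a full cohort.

I cannot say yes while "top of the head" is the only target. With CHIMERA, bregma hits produce allodynia, yet hits roughly 5 mm forward can leave thresholds near sham with the same righting delay. Tuning to righting therefore doesn't establish facial sensitivity. I will align the tube over bregma using external landmarks and ink the striking face to verify contact. The site evidence is slim and may not transfer to weight drop, so I will first compare sham, bregma and forward groups at one height, estimating the site difference with a confidence interval.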